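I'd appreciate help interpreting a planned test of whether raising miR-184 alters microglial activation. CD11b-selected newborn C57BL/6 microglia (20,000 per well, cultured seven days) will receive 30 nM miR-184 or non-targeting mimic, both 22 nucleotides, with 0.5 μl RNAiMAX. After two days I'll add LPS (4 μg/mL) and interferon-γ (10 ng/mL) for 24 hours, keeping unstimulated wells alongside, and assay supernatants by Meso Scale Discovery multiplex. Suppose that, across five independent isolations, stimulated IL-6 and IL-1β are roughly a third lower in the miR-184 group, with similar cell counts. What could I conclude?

A mimic loads into Argonaute and represses transcripts according to its sequence. Microglia can also respond to synthetic RNA and transfection lipid themselves, but your non-targeting group receives the same RNA length, dose and reagent, so that general response is shared and would not explain the difference. The unstimulated wells will also show whether either mimic provokes cytokines alone.

If the reduction is consistent across the five isolations, analysed as paired replicates, you can conclude that raising miR-184 dampens LPS/interferon-γ-induced IL-6 and IL-1β release by roughly a third in cultured neonatal microglia. With similar cell counts, this reflects less cytokine released per cell.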